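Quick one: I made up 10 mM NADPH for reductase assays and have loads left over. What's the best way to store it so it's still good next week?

Freeze it in single-use aliquots, protected from light, ideally at −80 °C, though −20 °C is fine for a week.

NADPH degrades quickly in acid and keeps best slightly alkaline. If yours is in plain water, add Tris at pH 8 to 8.5 to about 10 mM before freezing. Avoid phosphate for future stocks, as it speeds breakdown.

Thaw on ice and discard that day's leftovers. To check it, dilute 1:100 in buffer: a 10 mM stock should read about 0.62 at 340 nm in a 1 cm cuvette. Take a reading today for comparison.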